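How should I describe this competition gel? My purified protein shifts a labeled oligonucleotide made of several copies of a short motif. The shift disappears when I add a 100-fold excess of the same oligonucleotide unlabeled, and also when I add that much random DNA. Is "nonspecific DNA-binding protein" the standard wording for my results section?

Write "binds DNA, with sequence preference undetermined" for now. At that excess, random DNA can win through sheer numbers even when the protein strongly favors your motif. Your gel also says nothing about the complementary strand, which may be the better target.

Make each strand separately, the duplex, and scrambled versions of matching length and composition. Titrate protein against each directly, for example by surface plasmon resonance, and compare the apparent dissociation constants as ratios. Similar values would justify "nonspecific among the sequences tested."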